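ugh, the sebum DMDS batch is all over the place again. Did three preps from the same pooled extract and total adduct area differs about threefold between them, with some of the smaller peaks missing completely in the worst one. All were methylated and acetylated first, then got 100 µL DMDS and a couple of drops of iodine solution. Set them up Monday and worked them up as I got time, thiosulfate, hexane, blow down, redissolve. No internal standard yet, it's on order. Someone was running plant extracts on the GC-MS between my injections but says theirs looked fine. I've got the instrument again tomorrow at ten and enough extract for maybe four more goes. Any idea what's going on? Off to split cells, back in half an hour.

My best bet is that the three preps had different reaction conditions, mainly time, since you worked them up at different points. Too short leaves starting material, while days with iodine can build up side products. Dosing iodine by drops adds more variation. Next I'd suspect uneven recovery or final volume, then a liner dirtied by the plant extracts, which can hurt your late adducts while their peaks look fine. The missing small peaks have probably just dropped below detection.

When you're back, compare methyl palmitate across the three existing runs. It doesn't react with DMDS, so it is already an internal standard for your pool. If the adduct to palmitate ratio varies and follows workup order, blame the reaction, with leftover monoene indicating incomplete conversion. If the ratio holds while everything falls together, it's recovery or injection. If late peaks, including long saturates, tail or fade with injection order, suspect the inlet.

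Unless that clearly points to the instrument, set up two preps today and save the other two portions. Dissolve equal dried aliquots in 50 µL hexane, then add 100 µL DMDS and 20 µL fresh iodine in ether (60 mg/mL), measured with a glass syringe. Give both 16 hours at 40 °C under PTFE-lined caps, say 4 pm to 8 am. Quench them together with 5% thiosulfate until colourless, extract twice with 0.5 mL hexane, blow down just to dryness and redissolve in the same measured volume. If the colour returns, wash again.

At ten, run a blank and reinject your best old prep. If it has deteriorated, change the liner and repeat, which separates an inlet problem from sample ageing. Then run the new pair back to back, injecting one twice. Ratios within about 10 to 15% mean you can carry on. If repeat injections agree but the preps don't, practise on methyl oleate plus palmitate before using the remaining extract.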